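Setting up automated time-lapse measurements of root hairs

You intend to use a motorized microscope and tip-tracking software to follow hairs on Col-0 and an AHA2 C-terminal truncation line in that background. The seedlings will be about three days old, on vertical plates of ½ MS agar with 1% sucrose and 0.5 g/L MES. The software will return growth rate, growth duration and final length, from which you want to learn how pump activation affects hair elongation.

Add a second medium before booking the microscope. On the planned plates, expect mutant hairs to set off faster but stop roughly an hour and a half earlier, ending up shorter than wild type. This can look like the software losing the tip, but the early stop is real. On 10 mM MES, the mutant's hairs end up longer than wild type.

1. Pour one batch with your present MES concentration and one with 10 mM. Bring each to pH 5.7 and equalize their potassium.
2. Sow both genotypes on several plates from each batch, timing the sowing so that all seedlings are imaged at the same age.
3. Track each hair until it stops. A recording that ends early can capture the mutant's fast start and miss its short final length.
4. Average final lengths by seedling or plate, and fit genotype, buffer and their interaction. Many tracks from one root do not make many replicates.
5. Image wild type on media set between pH 5.7 and 5.0 to see what acid does by itself. Steadily shorter hairs toward 5.0 show that this control is working.

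Why does a more active pump give shorter hairs on ordinary plates? The mutant root releases more protons than about 2.5 mM MES can hold in check, so it acidifies its own medium. Acidic medium shortens hairs, even those of wild type at pH 5.0. Stronger buffer resists the fall in pH, whereas better tracking only records its consequences more precisely.

Should the gap between genotypes stay the same on 10 mM MES, verify the root surface pH with a microelectrode before investigating other causes. Should it narrow or flip, retain both media in your imaging runs and describe the phenotype as buffer dependent.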